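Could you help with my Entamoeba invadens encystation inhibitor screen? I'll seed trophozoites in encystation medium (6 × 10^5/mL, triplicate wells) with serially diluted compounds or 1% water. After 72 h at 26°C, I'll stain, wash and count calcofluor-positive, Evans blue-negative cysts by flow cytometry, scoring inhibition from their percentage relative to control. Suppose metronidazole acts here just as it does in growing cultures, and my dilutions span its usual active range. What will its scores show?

The compounds go in while every cell is still a trophozoite, and metronidazole kills trophozoites. A dead amoeba cannot build a cyst wall, so killing and a specific block of differentiation can give the same readout.

That would matter little if the cells became protected before the drug acted, or if your doses were sublethal. However, encystation is asynchronous, with walled cysts accumulating over roughly one to three days, while metronidazole does its damage over the first day or two. Your dilutions also cover its active range. Evans blue excludes dead cysts from the count, but cannot tell you why live ones are missing.

Metronidazole should therefore score as a dose-dependent encystation inhibitor, probably approaching complete inhibition at the highest doses, without needing any effect on differentiation itself. The exact curve will depend on your denominator. Dead cells that remain in the gate lower the cyst percentage, whereas cells that lyse or wash away drop out and can make inhibition look weaker.

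Use metronidazole as your toxicity control, and add counting beads to measure viable cysts and viable trophozoites per well, both at about 24 hours and at 72 hours. Run the same dilutions on growing trophozoites too. A convincing encystation inhibitor reduces cyst numbers while leaving live trophozoites behind, at concentrations well below those that kill. Metronidazole should instead reduce cysts and total live cells together.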